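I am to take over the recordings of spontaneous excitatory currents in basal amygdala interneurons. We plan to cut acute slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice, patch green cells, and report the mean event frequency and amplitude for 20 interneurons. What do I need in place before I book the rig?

I can't average all green cells together, because in this preparation about a quarter of those patched are principal neurons, and about a third stain for CaMKII. I'll co-stain spare sections for CaMKII and GABA to get p, the fraction of green cells with CaMKII and no GABA. My starting budget is at least 20/(1 − p) recordings, or 30 if p is a third. Above all, I'll classify every cell by firing, fill it with 0.2% biocytin, and confirm by morphology where the fill survives. Only identified interneurons will enter my means, with principal and unidentified cells reported separately.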